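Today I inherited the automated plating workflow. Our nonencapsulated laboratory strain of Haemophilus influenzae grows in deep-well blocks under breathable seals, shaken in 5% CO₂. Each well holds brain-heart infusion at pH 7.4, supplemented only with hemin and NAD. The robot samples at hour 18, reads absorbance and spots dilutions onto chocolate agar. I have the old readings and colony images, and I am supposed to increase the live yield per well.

My first impulse is to pick whichever medium gives the best absorbance, but that would give credit for dead cells. I need survivors at the moment the robot arrives.

A well accumulates acid just as a tube does. Since this species grows happily from pH 9.0, I can supply plenty of base in advance. Moving timidly to 7.7 would barely test the idea.

I will prepare broth at 7.5, 8.5 and 9.0, adding NaOH after autoclaving and then filtering. Hemin and NAD go in at the last minute because alkali degrades NAD. I will scatter the conditions across the block so that edge evaporation favors none, seed them equally, and run blocks on three days.

At hour 18, I will read the pH of spare wells and convert spots to CFU/ml using colonies × dilution factor ÷ ml spotted. The highest count decides.

In tubes I would expect about a fourfold gain at 9.0, but support for that is limited and blocks exchange gas differently. My protocol will exclude ornithine broths, where cultures can turn fatally alkaline.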